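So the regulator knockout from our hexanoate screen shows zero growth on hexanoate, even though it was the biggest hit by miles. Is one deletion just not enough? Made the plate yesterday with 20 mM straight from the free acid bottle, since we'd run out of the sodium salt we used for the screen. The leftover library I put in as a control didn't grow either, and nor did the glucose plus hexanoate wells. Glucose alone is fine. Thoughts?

The free acid is almost certainly the problem, so this plate tells you nothing about your deletion yet. Adding 20 mM can pull down the pH of a modestly buffered medium, and as it falls towards hexanoate's pKa of about 4.9, much more is in the uncharged form that crosses membranes and poisons cells. That explains why the library failed and why glucose couldn't rescue growth.

Check the pH of the leftover medium or an uninoculated well against the glucose medium. Even a drop from 7 to 6 gives roughly ten times more undissociated acid.

For the repeat, I'd do the following:

- Make a 0.5 M neutralised stock. In a fume hood, stir 5.8 g (about 6.3 mL) of hexanoic acid into 50 mL of water and slowly add about 25 mL of 2 M NaOH, going dropwise near the end. Once the oily layer has gone and the pH holds at 7 to 7.5, make up to 100 mL and filter sterilise.
- Confirm that the finished medium matches the pH used in the screen.
- Run the parent, knockout and library in triplicate at 5, 10 and 20 mM, keeping both glucose controls. Use fresh precultures, washed and diluted to an OD of about 0.02 to 0.05.
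- Read for at least 48 hours and compare lag as well as rate, since a big screen score can come from simply starting earlier.

If the pH was fine, or glucose plus hexanoate still fails, check the dilution. The neat acid is about 8 M, so 20 mM is only 2.5 µL per mL, and undissolved droplets make dosing uneven. Fresh sodium salt is the cleanest fallback.

Only if the controls recover and the knockout still barely grows would I question the single deletion. Then verify the strain and check whether the screen's insertions cluster in one position or orientation, which would suggest an effect on a neighbouring gene. If the parent can't use hexanoate, even a poor grower can score hugely, and a second repressor may be holding back part of the pathway. Look for a weaker regulator hit that scores well on related substrates or sits beside relevant catabolic genes. It may not help, but test the double deletion alongside both singles, since the partner may do nothing alone.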